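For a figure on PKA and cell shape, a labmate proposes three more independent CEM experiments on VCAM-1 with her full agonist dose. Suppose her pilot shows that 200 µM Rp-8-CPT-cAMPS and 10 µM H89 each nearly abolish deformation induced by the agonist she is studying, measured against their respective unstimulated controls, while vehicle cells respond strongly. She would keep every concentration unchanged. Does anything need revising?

The concentrations can stay as they are. Reducing the agonist is useful when H89 inhibits a response that the cAMP-competitive antagonist spares, particularly if the antagonist visibly affects resting cells. CEM cells show that split with high CXCL12, and a three- to fourfold reduction brings out partial inhibition.

With her agonist, both compounds would already work at full strength, leaving no disagreement to explain. She also measures from each treatment's own resting value, so rounder starting cells are not being mistaken for a blocked response. A lower dose would cost extra samples and could shrink the strong vehicle response that makes her comparison easy to read.

For the repeats, she should keep the pretreatment and readout times constant, retain stimulated and unstimulated wells for all three treatments, and score the images blind. The figure should show the induced change for each independent experiment, and the text can say that two inhibitors with different modes of action support a role for PKA.

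My advice is to go ahead with all three repeats at the full dose.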